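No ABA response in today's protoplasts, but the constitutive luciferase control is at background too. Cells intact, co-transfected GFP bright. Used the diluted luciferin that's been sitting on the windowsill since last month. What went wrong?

Almost certainly the luciferin has degraded after a month in light and warmth. Bright GFP shows that transfection worked, and the dead constitutive control means ABA hasn't really been tested.

1. Make fresh D-luciferin and add it to spare control protoplasts at 0.5 to 1 mM. Use unexposed cells, since breakdown products can inhibit luciferase. If they glow, read any remaining ABA samples today.
2. If they stay dark, try a known active lysate in fresh assay buffer containing ATP and magnesium. No light points to the reagent or reader, so check luminescence mode, filters and gain.
3. If that lysate glows, check your control plasmid by digest and transfect a fresh prep.

Discard the windowsill tube, and keep single-use aliquots in the dark at −20 °C or below.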